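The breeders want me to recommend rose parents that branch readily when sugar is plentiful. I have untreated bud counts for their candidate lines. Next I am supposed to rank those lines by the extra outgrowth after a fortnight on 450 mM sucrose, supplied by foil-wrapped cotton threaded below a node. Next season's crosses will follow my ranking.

I could end up ranking wicks instead of parents. Wrapping does not reliably stop sugar crystallizing on cotton at 300 mM upward, and an underfed line could look unresponsive.

Rather than weaken the solution, I will feed it through the leaf stalk, or rachis, at the scored node. That means retaining just the bottom two leaflets, dipping the cut end immediately into 154 g/L sucrose, and keeping it submerged, with a fresh 0.5 cm cut after one week. Uptake across cultivars is untested, so I will check each line's consumption by weight, subtracting evaporation.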